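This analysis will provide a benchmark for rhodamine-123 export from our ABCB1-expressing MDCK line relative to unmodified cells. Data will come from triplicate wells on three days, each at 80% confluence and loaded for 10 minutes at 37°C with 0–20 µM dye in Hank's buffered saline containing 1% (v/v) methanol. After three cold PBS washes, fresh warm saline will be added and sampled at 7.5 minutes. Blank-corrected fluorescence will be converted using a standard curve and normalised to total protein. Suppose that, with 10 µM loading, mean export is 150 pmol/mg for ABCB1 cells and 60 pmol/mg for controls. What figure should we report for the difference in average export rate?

The obvious reading is that ABCB1 cells export an extra 90 pmol/mg in 7.5 minutes, which is 12 pmol/min/mg.

That could mislead if the figure were treated as an initial rate or as the pump's capacity. Export slows as cells empty, and the ABCB1 cells probably start with less dye because they also pump during loading. Both effects would tend to understate what the transporter can do at a given internal concentration. However, our benchmark is the average export after a fixed loading procedure, which requires neither linear release nor equal starting content. The methanol and washes are the same for both lines, and protein normalisation accounts for modest differences in cell mass.

The simple calculation therefore holds. Average export is 20 pmol/min/mg for ABCB1 cells and 8 for controls, and we will report a **difference of 12 pmol/min/mg protein** over 7.5 minutes after loading at 10 µM. Triplicates will be averaged within each day, with uncertainty calculated from the three daily differences.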